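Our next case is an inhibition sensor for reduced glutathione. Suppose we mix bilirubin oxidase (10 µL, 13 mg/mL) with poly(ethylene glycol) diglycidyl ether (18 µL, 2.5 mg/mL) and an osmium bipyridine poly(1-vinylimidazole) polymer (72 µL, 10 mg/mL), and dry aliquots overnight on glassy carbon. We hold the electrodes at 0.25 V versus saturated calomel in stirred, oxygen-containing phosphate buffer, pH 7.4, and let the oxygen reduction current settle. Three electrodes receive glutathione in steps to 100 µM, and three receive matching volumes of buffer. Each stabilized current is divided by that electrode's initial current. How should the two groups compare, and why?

We expect the normalized current to fall stepwise in the glutathione group, while the buffer group stays near 1, apart from slight drift. The current flows because the osmium centres carry electrons from the carbon to bilirubin oxidase, which uses them to reduce oxygen to water. As glutathione inhibits the enzyme, fewer electrons are drawn from the electrode. Dividing by the initial current removes most differences in film loading, and the buffer additions account for dilution and ageing.

We might wonder whether glutathione also gives electrons directly to the carbon or to Os(III), since that anodic current would look like inhibition. To rival the enzyme's catalytic current, however, the reaction would have to be fast. Thiol oxidation on bare glassy carbon is sluggish at 0.25 V, this osmium complex is only a mild oxidant, and we add at most 100 µM. Any contribution should be small, and it would lower the net reduction current too. The treated electrodes should therefore finish below the controls, with the gap widening as concentration rises.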